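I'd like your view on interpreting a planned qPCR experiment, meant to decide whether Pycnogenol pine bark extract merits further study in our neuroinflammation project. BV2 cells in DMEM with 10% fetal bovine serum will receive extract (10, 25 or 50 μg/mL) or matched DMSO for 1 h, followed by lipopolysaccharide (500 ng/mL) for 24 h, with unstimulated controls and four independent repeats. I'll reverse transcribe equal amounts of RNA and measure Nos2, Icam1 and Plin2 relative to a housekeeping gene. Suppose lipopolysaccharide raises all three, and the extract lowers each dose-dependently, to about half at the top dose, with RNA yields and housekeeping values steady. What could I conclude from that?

The measurement reports each transcript relative to a reference, so the first question is whether something other than lower expression could halve all three. Toxicity could blunt the response, and polyphenols carried into the RNA could inhibit reverse transcription or amplification. However, substantial cell loss should reduce RNA yield, and inhibition large enough to shift the targets by a cycle should also move the raw housekeeping values. Both are steady, making these unlikely explanations.

The extract's procyanidins might also bind some lipopolysaccharide, lowering all three transcripts by weakening the stimulus. Yet 10% serum supplies a large excess of protein that competes for polyphenols, and 500 ng/mL is generally near the top of the response curve, so most of the stimulus would have to be neutralized to halve expression. That is possible but not the likeliest reading, and it concerns the mechanism more than the validity of the result.

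The supported conclusion is that Pycnogenol pretreatment dose-dependently attenuates lipopolysaccharide-induced Nos2, Icam1 and Plin2 expression in BV2 cells, by about half at 50 μg/mL, without evidence of gross toxicity. That is sufficient to merit further study. It does not yet establish a molecular target, reduced protein or lipid droplets, or activity in the brain. Useful next steps are measuring iNOS protein, nitrite and cytokine release alongside viability, trying a different stimulus or later extract addition to locate the effect, and confirming it in primary microglia.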